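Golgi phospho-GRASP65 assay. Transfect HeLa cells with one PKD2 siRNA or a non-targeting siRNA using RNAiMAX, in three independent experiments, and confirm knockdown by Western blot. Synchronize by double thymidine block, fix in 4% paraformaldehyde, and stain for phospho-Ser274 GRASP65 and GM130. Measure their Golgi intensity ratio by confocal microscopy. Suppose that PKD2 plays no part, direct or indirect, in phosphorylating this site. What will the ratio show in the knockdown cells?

I'll picture what one of these cells goes through. It takes up lipid and RNA, loads the guide strand within hours, and loses PKD2 over the next two or three days. Meanwhile, thymidine stalls its replication, is washed away, and stalls it again. The control cell experiences the same lipid, washes and waits. Since PKD2 has no direct or indirect role at Ser274, losing it gives the kinases and phosphatases there no reason to behave differently.

The cell does experience one other difference, because this guide's seed sequence will partly repress some unintended transcripts. The non-targeting siRNA has a different seed, and the PKD2 blot cannot reveal those effects. Could they move my ratio? They would have to reduce a relevant kinase, phosphatase, GRASP65 or GM130 enough to alter the staining, or shift cell-cycle timing appreciably. Most seed effects are less than twofold and fall on unrelated genes. A substantial shift is possible with any single sequence, but I have no particular reason to expect it from this one.

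I also wonder what state the cell is in when the fixative arrives. Phosphorylation at this site rises in G2 and mitosis, so a cell still held in thymidine would give a low signal, whereas one released for roughly eight hours should be in G2. That choice sets the signal in both groups. To create a difference, one group would have to lag, and a PKD2-dependent lag that altered phosphorylation would be an indirect role, which has been excluded.

I therefore expect the knockdown cells to show about the same phospho-GRASP65 to GM130 ratio as the controls, giving a relative value near one despite clear PKD2 depletion on the blot. If a reproducible difference did appear, I would try a second siRNA or an siRNA-resistant rescue before attributing it to PKD2.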